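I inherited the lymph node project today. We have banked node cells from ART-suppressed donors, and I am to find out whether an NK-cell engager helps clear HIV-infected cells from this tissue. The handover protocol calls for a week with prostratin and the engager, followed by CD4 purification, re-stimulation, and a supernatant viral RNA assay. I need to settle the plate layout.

Ordinarily I would compare active and control engagers, both with prostratin, but a null would be ambiguous. PKC agonists alone can lower re-stimulated RNA in some donors, possibly masking killing. Evidence is sparse and comes from blood, so I will check our tissue by giving every donor vehicle and prostratin-only cultures too.

Using a preset rule, I will flag donors whose prostratin/vehicle ratio falls below one by more than replicate variation. Then I will calculate 100 × (1 − active/control). I will report everyone, pooled and grouped, and call flagged donors' nulls inconclusive.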